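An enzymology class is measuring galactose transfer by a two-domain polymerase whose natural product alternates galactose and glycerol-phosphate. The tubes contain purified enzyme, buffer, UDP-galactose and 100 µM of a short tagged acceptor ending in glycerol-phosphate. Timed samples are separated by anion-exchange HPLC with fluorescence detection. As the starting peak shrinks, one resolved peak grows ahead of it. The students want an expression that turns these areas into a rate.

Begin with what determines retention. Adding galactose makes a short acceptor elute sooner, whereas adding glycerol-phosphate delays it. When both additions recur, the shifts can cancel over five or more repeats, and extension must be scored on a high-percentage polyacrylamide gel.

These tubes, however, supply only UDP-galactose. After one transfer, the chain needs glycerol-phosphate and stops. Nothing reverses the shift, so the earlier peak is product, the original peak is unreacted acceptor, and ordinary integration applies.

Let their areas be P and A. Each molecule carries one tag, so, assuming equal fluorescence responses, the fraction converted is f = P/(P + A). Conservation of the tag then gives a product concentration of 100 µM × f. A steady total area across equal injections supports that assumption.

Differentiating gives v = 100 µM × df/dt. Take df/dt from the initial straight portion of f against time, after subtracting any no-enzyme background. The result is the rate of a single galactose transfer, as the students intended, and makes no claim about polymerization.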